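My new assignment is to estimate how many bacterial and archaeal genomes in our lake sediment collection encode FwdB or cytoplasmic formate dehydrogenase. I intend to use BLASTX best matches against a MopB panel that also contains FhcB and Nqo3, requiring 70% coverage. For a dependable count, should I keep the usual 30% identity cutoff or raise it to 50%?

The natural first move is to raise the cutoff. But that could discard divergent enzymes, and overall identity still wouldn't tell me whether the metal ligand is present. Apparent Nqo3 can pass as formate dehydrogenase, and apparent FhcB as FwdB, despite being on the panel. Evidence for this is sparse, with no established rate, so I need my own tally.

What matters most is reading the ligand position in all hits, whatever they score. I'll align their translations to each family's references and hold back anything incomplete from the N-terminal iron-sulfur cluster, where there is one, to the ligand. Both target families use cysteine or selenocysteine, and I'll record an in-frame UGA as possible selenocysteine. I don't know how much accuracy this buys, but it costs little.

A handful lacking both residues can simply go. If there are many, I'll inspect a few dozen gene neighborhoods. Hits beside formate dehydrogenase partners or selenocysteine machinery get their translation and alignment rechecked. Hits beside nuo or fhc genes come out, and I'll try a wider panel before recounting.

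I'll keep 30% and check every ligand.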